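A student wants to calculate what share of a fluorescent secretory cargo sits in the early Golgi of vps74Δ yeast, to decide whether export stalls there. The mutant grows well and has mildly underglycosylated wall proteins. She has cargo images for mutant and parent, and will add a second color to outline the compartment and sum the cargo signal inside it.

Most people would outline it with Anp1. But the measured share equals the true share multiplied by d, the fraction of early-Golgi cargo in detectably labeled cisternae. Faulty enzyme recycling can lower d and hide a stall. Tagging an already strained mannosylation pathway may also prevent strain construction, despite healthy growth.

Choose a marker outside that pathway, preferably one already tagged in this mutant. Yol107w-3×EGFP, tolerated in ecm9Δ, needs testing here. Confirm Anp1 overlap in the parent, and compare total and punctate fluorescence between strains before assuming equal d.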